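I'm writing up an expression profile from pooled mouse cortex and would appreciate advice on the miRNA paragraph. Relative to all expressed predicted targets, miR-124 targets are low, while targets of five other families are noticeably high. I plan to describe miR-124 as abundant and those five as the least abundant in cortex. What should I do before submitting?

Keep miR-124 as a likely abundant family, provided one-sided Wilcoxon and Welch tests support the lowering, and group the five with the unshifted families under "no detected repression." Within a single profile, high targets don't signal detectably less miRNA than average targets do. Such sets tend to have lengthy, GC-poor 3′UTRs and may run high because of the genes they contain, so compare those features across your groups. To make any claim about scarcity, measure the five by RT-PCR alongside several unshifted families. Expect similar levels, though small differences remain possible.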